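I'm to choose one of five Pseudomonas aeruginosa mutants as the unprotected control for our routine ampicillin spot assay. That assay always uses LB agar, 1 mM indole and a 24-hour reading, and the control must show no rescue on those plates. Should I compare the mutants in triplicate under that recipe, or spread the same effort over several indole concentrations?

Several strains at one dose gives me pause, since a result at one setting may not hold at another. Some tablets release well at the standard test pH but poorly in a fed monkey's more acidic gut. Similarly, a mutant unprotected at 1 mM may respond at another concentration, making its gene falsely seem required.

But that error needs a conclusion reaching beyond the tested setting, and mine doesn't. The control will only ever meet 1 mM, and I'm claiming nothing about its gene.

I'll take the first route, running three independent cultures on the routine plates beside the wild type. Then I'll pick a mutant that consistently shows no rescue.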